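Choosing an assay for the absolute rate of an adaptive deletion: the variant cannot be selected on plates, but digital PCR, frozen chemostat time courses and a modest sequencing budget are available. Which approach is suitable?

I'd use digital PCR on the frozen time courses, measure the deletion's fitness separately, and fit a chemostat model to get the formation rate per cell division. Frequency alone won't give you the rate, because most of the rise comes from selection.

- Spend the sequencing budget on a few late clones or populations to map the breakpoints. A recurrent junction allows a specific assay that can reach roughly one in 10,000 genomes or better, given enough DNA.
- Run that assay against a single copy reference locus, with ancestral DNA and known mixtures to establish background and the detection limit.
- Screen each time course coarsely, then add samples around the early rise, ideally eight to ten points from each of at least three independent vessels. Include the inoculum, since existing variants can mimic a high rate.
- Compete a reconstructed deletion, or several clones identified by PCR, against the ancestor under the same chemostat conditions. This keeps fitness and rate from trading off in the fit.
- Fit a model with mutation, selection, drift and measurement error, using your measured population size and dilution rate. Favour early points, before other adaptive lineages interfere, and report an interval.
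- Include overlapping generations, nutrient-limited growth and start-up. With an advantage near 10%, a simpler Wright-Fisher model can fit well and get fitness right yet overestimate the rate roughly three- to fivefold. Your factor may differ, so if you use one, fit it to chemostat simulations with known rates and divide out the bias.

If breakpoints vary, measure copy loss inside the shared deleted region instead. That captures the whole class, but usually only becomes reliable at around 5 to 10% frequency, so the rate will depend more heavily on the model.

If the deletion has one junction and is frequent enough to detect without enrichment, a fluctuation test read by digital PCR across 30 or so small parallel cultures is a good independent check, using conditions where it is nearly neutral. Mutation accumulation with genome sequencing would probably yield too few events at one locus for your budget.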